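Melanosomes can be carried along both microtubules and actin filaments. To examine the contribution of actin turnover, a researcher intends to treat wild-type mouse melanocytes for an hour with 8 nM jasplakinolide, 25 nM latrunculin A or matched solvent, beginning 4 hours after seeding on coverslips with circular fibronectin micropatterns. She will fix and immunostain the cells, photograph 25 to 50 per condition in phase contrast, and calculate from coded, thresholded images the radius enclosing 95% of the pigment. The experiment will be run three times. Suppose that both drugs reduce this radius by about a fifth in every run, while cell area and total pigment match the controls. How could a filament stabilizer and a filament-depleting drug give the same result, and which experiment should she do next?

My first question is what this radius responds to. It tracks the outermost dark material, so retraction, pigment loss or phase-dark ruffles could all alter it. Matched area and total pigment argue against these, and a fall of a fifth in radius means roughly a third less enclosed area, which is a lot for an edge artifact. A bright-field image would be an easy check. If actin turnover were irrelevant, I would expect unchanged radii.

Could the circular pattern create the response? It does organize actin, but the controls share that geometry, and it standardizes the shape differences that would otherwise confuse the measurement. To mislead, it would have to create a drug dependence absent from freely spread cells. It seems much likelier to influence only the size of the effect.

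The drugs are opposites only in their effect on polymer mass. Latrunculin sequesters monomers, while jasplakinolide stabilizes existing filaments and slows subunit recycling. Both can therefore suppress the renewal of tracks used by myosin-Va, allowing inward transport to win.

I would read the result as evidence that keeping melanosomes dispersed requires dynamic actin. Next, she should repeat the treatments with and without nocodazole, added beforehand, including nocodazole alone and confirming microtubule loss by staining. If clustering disappears, as I expect, dynamic actin normally opposes microtubule-dependent inward transport, probably driven by dynein. If it persists, inward collapse of the actin network becomes likelier, and live imaging of actin and melanosomes could test that.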